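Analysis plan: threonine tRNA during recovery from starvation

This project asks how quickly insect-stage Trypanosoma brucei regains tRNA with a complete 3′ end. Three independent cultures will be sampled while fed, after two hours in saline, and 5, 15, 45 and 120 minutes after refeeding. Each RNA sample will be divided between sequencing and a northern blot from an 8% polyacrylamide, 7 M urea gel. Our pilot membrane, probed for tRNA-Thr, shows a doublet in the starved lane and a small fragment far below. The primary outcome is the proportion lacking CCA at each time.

Most analysts would first label the lower member of the doublet as tailless, since it ought to be the shorter molecule. Here that would invert the outcome. Under these conditions, CCA-less tRNA-Thr runs above the intact form despite having three fewer nucleotides. Hairpins that survive in urea may be responsible, although the cause is unproven. We will therefore fix band identities from their 3′ ends before measuring recovery.

1. **Primary identification.** We will deacylate starved RNA and incubate it with CCA-adding enzyme, CTP and ATP, alongside a control without enzyme. The band that is depleted as its partner strengthens is the trimmed form. We predict that signal will move downward as the tail is restored.
2. **Competing explanations.** A band that collapses after mild alkali alone will be attributed to charging. One that hybridizes to leader or trailer probes will be treated as a precursor.
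3. **Timing.** All samples from one culture will share a gel. The candidate band should emerge during starvation and recede rapidly after refeeding.
4. **Sequencing.** We will append CCA to the reference genes, because it is added after transcription, and classify tails as complete, partial or missing. Tailless reads should rise and fall with the candidate band. Library bias means that we will not require matching percentages.
5. **Markers.** Matched transcripts with and without the tail will replace the size ladder as references. They lack native modifications and will count only as support.
6. **Acceptance.** The enzyme test, reads and timing must agree. Otherwise, we will report the bands as unassigned.
7. **Calculation.** Using background-subtracted signals, we will plot trimmed / (trimmed + intact) against time for each culture. The 3′ half, at about 37 nucleotides, will be excluded. It can linger for two hours after feeding and would distort the recovery curve.

Any additional tRNA will require its own assignment.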